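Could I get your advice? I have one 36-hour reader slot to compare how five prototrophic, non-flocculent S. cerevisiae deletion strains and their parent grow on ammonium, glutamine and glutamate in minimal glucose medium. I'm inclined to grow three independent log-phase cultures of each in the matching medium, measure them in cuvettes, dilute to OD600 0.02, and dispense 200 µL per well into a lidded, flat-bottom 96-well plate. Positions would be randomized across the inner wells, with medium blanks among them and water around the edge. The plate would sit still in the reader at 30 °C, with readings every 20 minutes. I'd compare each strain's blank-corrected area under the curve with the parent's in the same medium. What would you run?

Your design fits both the plate and the slot. Six strains in three media with three cultures each take 54 of the 60 inner wells, leaving two blanks per medium. Going from a cuvette OD of 0.02 to a final density of a few units takes seven or eight doublings. At two to three hours each, that is about 14 to 24 hours, and log-phase cultures from matching medium should add little lag. Even a mutant doubling every four hours should get close to its plateau.

The lack of shaking is the most obvious worry. The liquid is about 6 mm deep and yeast sink a few millimetres an hour, so they will settle within the first few hours, before most of the signal develops. Non-flocculent cells on a flat bottom should form a fairly even layer, and nutrients diffuse across that depth over several hours. Some late limitation is possible, but the parent faces it too. Oxygen will fall, although growth on glucose is largely fermentative, so I would expect this mainly to suppress the later respiratory phase, which your question hardly depends on.

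The first readings will be close to blank and the highest will be compressed. The former contribute almost nothing to the area, while the latter may shrink differences somewhat but are unlikely to reverse them. Evaporation from lidded inner wells surrounded by water should amount to a few percent, and randomization keeps it from tracking strain. Glutamine breaks down over weeks at this temperature, so 36 hours should release too little ammonium to blur the comparison between nitrogen sources.

I would run it exactly as you describe, with the plate still and each strain's area compared with the parent's in the same medium.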